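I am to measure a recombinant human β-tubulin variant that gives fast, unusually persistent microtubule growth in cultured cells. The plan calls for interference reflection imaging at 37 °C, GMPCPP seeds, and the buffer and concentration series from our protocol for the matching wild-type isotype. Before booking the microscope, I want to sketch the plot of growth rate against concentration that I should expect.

My first sketch is a steeper line over the same stretch of axis, but that assumes a readier polymeriser stays measurable over the same stretch. Self-assembling proteins have a floor, below which templates don't extend, and a ceiling, above which they come together unaided. Making assembly easier can bring the ceiling down into the normal working range.

The cellular behaviour makes this variant a candidate. I might get no usable points and blame the purification. Yet behaviour in cells needn't carry over to pure protein, and I can't import yeast concentrations, so I have to locate this variant's range by experiment.

I'll confirm where our wild type grows, then step the pure variant down from there to perhaps a tenth. If it gives clean growth only below the wild-type floor, I'll take several rates there and compare the two fitted slopes.

If the whole series is unusable, I'll mix it 1:1 with wild type, a fallback that may not work for this variant. Each mixture gets a pure wild-type partner at the same total, chosen so that half that amount can't extend seeds. I'll check the highest half alone, and label the plotted line as a blend.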